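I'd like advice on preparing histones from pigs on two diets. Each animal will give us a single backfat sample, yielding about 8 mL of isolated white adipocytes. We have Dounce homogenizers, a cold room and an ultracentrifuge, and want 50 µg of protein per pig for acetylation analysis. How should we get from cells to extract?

Your samples are irreplaceable, and their main contaminant separates by itself. In that position, a preliminary purification can cost more in target than it returns in purity.

For histones, that purification would be the customary nuclear isolation. Limited evidence from human adipocytes indicates that skipping it gives two to three times the protein, still roughly two-thirds histone. Why is unknown, but pig cells are similarly full of oil, so I suspect that preparing nuclei could leave you below 50 µg.

Pilot direct extraction on spare cells. Dounce them five times in 0.33 M sulfuric acid, initially one packed-cell volume. Spin for 10 minutes at 250 × g, lift off the oil, and rotate everything else for 2 hours at 4°C. Clarify for an hour at 100,000 × g, then precipitate with 25% trichloroacetic acid. Before committing your samples, blot equal cell equivalents of extract and whole cells, looking for nearly complete H3 recovery.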